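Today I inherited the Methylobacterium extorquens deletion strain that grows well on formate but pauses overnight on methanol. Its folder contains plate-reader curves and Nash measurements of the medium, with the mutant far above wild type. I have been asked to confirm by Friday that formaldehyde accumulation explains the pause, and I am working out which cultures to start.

I only know what left the cells. A leaky mutant could produce this folder with normal internal formaldehyde and no deaths, so repeating Nash settles nothing.

I will start mutant and wild type at OD600 0.2, because paused cultures barely add biomass. Every two to three hours, I need colony counts and a thoroughly drained 5 mL pellet for bead-beating and Purpald. I will divide each lysate's formaldehyde content by the summed cell volume. If the mutant rises above wild type as its counts drop, I can report support for toxicity, though only by correlation.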